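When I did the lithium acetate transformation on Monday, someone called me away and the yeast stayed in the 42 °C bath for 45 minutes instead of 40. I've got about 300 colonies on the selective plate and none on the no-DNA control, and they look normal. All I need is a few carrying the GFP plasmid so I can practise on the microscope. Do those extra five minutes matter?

No, those five minutes don't matter. Yeast tolerate a fairly broad range of heat shock times in the lithium acetate method, and 45 minutes is within it. At worst you'd get slightly fewer transformants, and 300 colonies with a clean no-DNA control means it worked well.

Pick three or four well-separated colonies and streak them on the same selective medium, so you have a supply to come back to. You can start overnight cultures from those colonies at the same time, in 3 ml of selective medium at 30 °C. In the morning, dilute to an OD600 of about 0.2 and give them roughly four hours, since growing cells look better and have less autofluorescence. If the GFP has an inducible promoter, remember to induce it. For GAL1, grow in raffinose and then add 2% galactose for those hours.

Spin down 1 ml gently, resuspend in about 50 µl of synthetic medium (YPD glows in the green channel), and put 3 µl under a coverslip. Find focus in brightfield first to avoid bleaching, and bring some untransformed cells so you can see what background looks like. Expect brightness to vary between cells, with a few dark ones, because plasmid copy number varies.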